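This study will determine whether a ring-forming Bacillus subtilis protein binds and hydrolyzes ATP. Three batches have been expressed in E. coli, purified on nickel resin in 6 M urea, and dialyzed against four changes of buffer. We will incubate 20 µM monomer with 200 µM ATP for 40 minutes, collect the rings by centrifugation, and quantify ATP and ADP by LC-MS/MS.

The customary analysis subtracts an ATP-only blank and attributes the remainder to the incubation. That overlooks nucleotide from E. coli, which can stay with a protein despite urea and dialysis. Little is known about its extent, so every batch will have its own control that receives no ATP.

1. We will extract freshly purified protein to establish its starting content.
2. We will incubate protein plus ATP, protein only, ATP only, and buffer, saving unseparated aliquots at 0, 10, 20, and 40 minutes.
3. After identical pelleting and washing, we will measure protein recovery and extract with 80% methanol containing isotopic standards. ATP and ADP will be resolved chromatographically and calibrated in nucleotide-free matrix.
4. Total occupancy will be (protein plus ATP − ATP only)/recovered monomer, and baseline occupancy will be (protein only − buffer)/recovered monomer, all in moles. Both are lower bounds.
5. We will report both and their difference, claiming added binding only if that difference exceeds replicate uncertainty.
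6. Turnover will be the complete reaction's ADP formation rate, less the ATP-only and protein-only rates, divided by monomer concentration.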